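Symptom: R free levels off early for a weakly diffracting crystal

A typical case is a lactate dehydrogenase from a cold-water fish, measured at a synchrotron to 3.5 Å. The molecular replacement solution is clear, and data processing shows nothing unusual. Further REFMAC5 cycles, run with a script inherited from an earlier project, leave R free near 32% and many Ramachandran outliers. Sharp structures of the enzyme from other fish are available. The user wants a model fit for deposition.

Check the hydrogen setting first, and change it to MAKE HYDROGEN NO. Although riding atoms introduce no refinable parameters, they generally carry a penalty of roughly 0.5 points in R free when resolution is poorer than 3 Å. This may differ between releases and says nothing about clashscore. If clashes matter, run both settings and compare.

Look next for a fixed matrix weight, and restore WEIGHT AUTO. A low manual value looks safe but more often harms the fit.

Then split the job in two. Prepare ProSMART restraints from fish enzymes with identity and coverage of 75% or more. Apply them for 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, and no jelly-body term. Feed the resulting coordinates into 20 cycles with RIDGE DISTANCE SIGMA 0.01 and no external restraints. The references repair the geometry, and the jelly-body stage lets genuine differences return.

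If the plateau remains, try structurally different references, rebuild where difference maps demand it, or redo molecular replacement with another conformation.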